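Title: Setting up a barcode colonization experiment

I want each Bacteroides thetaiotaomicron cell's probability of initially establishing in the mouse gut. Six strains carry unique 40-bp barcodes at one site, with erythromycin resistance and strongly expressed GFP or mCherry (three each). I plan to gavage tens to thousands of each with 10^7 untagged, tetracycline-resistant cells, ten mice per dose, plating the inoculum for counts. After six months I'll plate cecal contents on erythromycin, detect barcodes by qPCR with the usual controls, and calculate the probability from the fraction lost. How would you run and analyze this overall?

If each cell establishes independently with probability p, a barcode given as n cells is absent with probability exp(−np). This measures initial establishment only if missing barcodes were lost at entry.

Six months breaks that link. Over roughly a thousand or more generations, beneficial mutants will arise, mostly in the vastly larger untagged population, and displace tagged lineages that had established successfully. Strong fluorescent protein expression may add a cost, and even 1% per generation compounds to roughly 20,000-fold depletion over a thousand generations. You would underestimate p and might recover no barcodes at all.

Sample at about 48 hours instead, after confirming that tagged and untagged strains compete equally over that period. Keep the inoculum counts, erythromycin plating and qPCR, and pilot the doses to find one that loses about half the barcodes. At each dose, calculate p = −ln(fraction lost)/n. Then fit all doses together by binomial maximum likelihood, using each strain's measured dose and bootstrapping whole mice for the confidence interval.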